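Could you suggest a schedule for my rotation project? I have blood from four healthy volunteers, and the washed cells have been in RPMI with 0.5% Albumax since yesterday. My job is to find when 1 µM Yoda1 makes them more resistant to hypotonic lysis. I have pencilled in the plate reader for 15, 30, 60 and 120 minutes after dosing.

Extend that booking into tomorrow. All four of your readings would probably look like vehicle, because resistance in this medium emerges at around 6 hours, with little to see through hour 3.

1. Dose early, hold the cells at 37 °C, and collect treated and vehicle samples from each volunteer at 0.5, 3, 6 and 24 hours. The last two matter most.
2. Treat a separate aliquot with 1 µM in HEPES-buffered saline containing 2 mM CaCl₂. It should shift within 30 minutes, which lets you distinguish a slow response in RPMI from inactive compound.
3. Add 10 µL of each suspension to 250 µL of each hypotonic saline dilution. Wait 5 minutes, spin, and read the supernatants at 415 nm.
4. Take the midpoint, C50, from four-parameter sigmoid fits. Look for the first time that C50(treated) − C50(vehicle) is consistently negative, and confirm water loss by weighing pellets wet and dry.

Then fill in the interval around that time. The expected onset rests on sparse evidence, and smaller changes may precede it.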